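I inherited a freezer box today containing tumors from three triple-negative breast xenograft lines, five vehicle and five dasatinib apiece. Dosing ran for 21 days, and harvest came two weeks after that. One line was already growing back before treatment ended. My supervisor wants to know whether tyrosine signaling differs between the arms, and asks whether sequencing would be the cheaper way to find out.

Weeks of dasatinib can leave target phosphorylation depressed for one to three weeks, long after plasma clears. So I'll measure phosphotyrosine in this box, including the regrowing line, which may be suppressed too. Sequencing could miss the shared response entirely.

I'll normalize to immunoprecipitation supernatant medians, then take log2(treated / mean vehicle) per site within each line. I expect Src family kinases, their substrates, DDR1 and ephrin receptors to drop together. Support for that duration is thin, so I'll check each line before requesting any new mice.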